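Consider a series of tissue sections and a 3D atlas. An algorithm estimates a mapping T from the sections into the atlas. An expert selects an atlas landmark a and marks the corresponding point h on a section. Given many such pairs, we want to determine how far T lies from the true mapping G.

Reading |T(h) − a| as algorithm error ignores one of two vectors:

T(h) − a = [T(h) − G(h)] + [G(h) − a].

The first belongs to the algorithm. The second belongs to the expert, can be several times longer, and has a consistent part that repeat marking cannot reveal. Separating them requires G, so construct it: reslice and distort the atlas with saved transforms, register that stack, and have her mark it blind. With s the landmark's true stack position, report annotator error |G(h) − a|, algorithm error |T(s) − G(s)|, which simulation makes optimistic, and combined error |T(h) − a|.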